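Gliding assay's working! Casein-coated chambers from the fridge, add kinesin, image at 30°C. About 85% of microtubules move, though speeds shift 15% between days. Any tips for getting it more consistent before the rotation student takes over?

That's a healthy assay, and both 85% motility and a 15% shift between days are normal. The one thing I'd tighten is temperature. Kinesin speed changes by roughly 5 to 10% per degree, so a chamber a couple of degrees cool could explain your whole spread.

For the handover, I'd write these into the protocol:

1. Let chambers reach room temperature in a closed humid box before adding kinesin, then allow five minutes on the stage before recording. Start the heaters at least 30 minutes ahead, including an objective heater if you use oil. It's worth checking a dummy chamber once with a fine thermocouple.

2. Use 1 to 2 mM MgATP from single-use, neutralised aliquots, so that small pipetting errors hardly affect speed. Make one large batch of buffer and record its pH.

3. Snap-freeze single-use kinesin aliquots and store them at −80°C. Keep your current dilution and adsorption time fixed, and set a storage limit for the chambers based on what has worked so far.

4. If you use glucose oxidase as a scavenger, add it just before imaging, seal the chamber and finish within about 30 minutes, because it gradually acidifies the buffer.

5. Keep the frame interval and tracking rules the same. Take the median speed of 20 to 30 smoothly moving microtubules across three fields, and report the stuck fraction separately.

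6. Run a reference chamber with the same motor prep each day, logging speed and temperature, and compare experimental conditions within that day.

Have the student run one session alongside you with the same reagents, and leave them a good movie with your measurements to practise on. If their numbers fall within your usual range, they're ready to go.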